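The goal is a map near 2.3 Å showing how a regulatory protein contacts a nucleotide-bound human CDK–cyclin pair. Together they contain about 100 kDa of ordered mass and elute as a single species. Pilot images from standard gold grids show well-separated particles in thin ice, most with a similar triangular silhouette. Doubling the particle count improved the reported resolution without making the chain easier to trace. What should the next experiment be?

Refreeze with a short, lysine-rich peptide at 200 µM, and confirm broad angular coverage before collecting at length. The reason follows from image formation.

A projection measures one plane through the origin of the object's Fourier transform. Repeated triangles imply a dominant orientation, so added particles keep measuring one plane and the map stays blurred along its normal. Tilting by θ lets particles with random in-plane rotations sweep out a band extending θ either side of the equator. At radius k, that band has area 4πk² sin θ out of 4πk². Coverage is thus sin θ, or half at 30°, while the ice path grows as 1/cos θ. Filling the remainder requires different orientations in the specimen.

Detergent can provide them, but often takes severalfold more protein. The peptide can work in dilute samples, perhaps by competing for the air–water interface. That mechanism is unproven, and evidence on benefit and dose is sparse, so a control is essential.

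First obtain the cryo-EM additive resembling cyclin B1's amino terminus, with 21 residues, five lysines, scattered aliphatics, no aromatics and a net charge around +4. Regard substitutes as untested. Prepare protein at 0.4 mg/mL in 40 mM HEPES pH 7.9, 200 mM KCl and 2 mM MgCl₂. That is 4 µM, making 200 µM peptide a 50-fold excess. Add nucleotide and peptide on ice, omitting peptide from one aliquot. At 5 °C and 100% humidity, load 4 µL onto plasma-cleaned R1.2/1.3 holey gold, blot for 1–2 seconds and plunge.

Next, process at least 500 movies from each preparation live in 2D and 3D, comparing angle plots and directional resolution. Proceed only with diverse views and streak-free density. Otherwise consider deleting flexible domains before turning to detergent or tilt.

Finally, budget tens of thousands of movies at 300 kV, using about 0.5 Å pixels, 70 electrons/Å² and 0.8–1.8 µm underfocus. Check whether unassigned density, particularly in substrate-binding grooves, could be additive before attributing it to the regulator.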